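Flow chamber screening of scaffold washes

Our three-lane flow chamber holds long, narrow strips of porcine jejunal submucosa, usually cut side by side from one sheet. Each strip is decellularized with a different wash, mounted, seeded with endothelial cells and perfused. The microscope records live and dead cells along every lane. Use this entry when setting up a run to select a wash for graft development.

1. Give every wash both smooth and wrinkled tissue from each pig, assigning strips randomly within region. These regions lie alongside each other, so parallel strips may be different materials. Smooth tissue's viability advantage can reach several tens of points and make an inferior wash look best.
2. Label by appearance once the serosa is off, photograph the sheet, and cut along the boundary. Log thickness and native DNA as support. Residual DNA, collagen and histology can match across regions.
3. Load one region per run and shuffle washes among lanes, so that lane position does not follow wash.
4. Image through day 7 or later, because early rankings can reverse.
5. Subtract between washes within each pig and region. Give means and confidence intervals with pigs as replicates, pooling regions only when their differences agree. Confirm the order against cell spreading.
6. Compare regions under the same wash. Evidence for the gap is narrow, and its size under flow needs measuring.
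7. Repeat old runs in which wash coincided with side, since they cannot provide even a provisional ranking.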